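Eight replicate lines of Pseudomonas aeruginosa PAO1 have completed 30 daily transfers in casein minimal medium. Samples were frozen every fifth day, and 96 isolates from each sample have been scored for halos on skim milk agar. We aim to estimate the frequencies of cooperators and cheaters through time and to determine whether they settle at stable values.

Halo scores will not define cooperation, because rpoS mutants clear milk yet exploit the aminopeptidase secreted by others. Missing them could understate cheating by up to about 25 percentage points.

**Classification.** Every isolate will also be plated on ammonium-free M9 with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG) as sole nitrogen for 24 hours, and on M9 with 0.1% adenosine for 48 hours. Plates will be held at 37°C with wild-type, lasR and rpoS controls, and marginal growth will score negative.

**Outcome.** Cheater frequency will combine halo-positive isolates failing NAG with isolates failing both milk and adenosine. Triple positives are provisional cooperators. Those failing only adenosine will be reported as intermediates, and remaining patterns retested.

**Validation.** Support for NAG screening comes from one laboratory, and partial mutants can pass. Representatives of every class, cooperators included, will therefore undergo liquid NAG testing, rpoS, lasR and psdR sequencing, and 24-hour casein assays. Confirmed cheating requires poor solitary growth and relative fitness above 1 at 1:99 against a psdR-matched cooperator.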